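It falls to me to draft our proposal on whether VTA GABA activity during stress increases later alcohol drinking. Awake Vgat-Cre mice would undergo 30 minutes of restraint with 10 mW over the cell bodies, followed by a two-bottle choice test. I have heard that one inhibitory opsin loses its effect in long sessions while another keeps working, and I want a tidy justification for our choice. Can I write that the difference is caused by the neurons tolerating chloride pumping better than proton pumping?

No, that would turn a candidate explanation into a finding. The pumped ion may matter, but so may expression level, wavelength or light schedule. It is even possible for the downstream rhythm to return while the neurons remain inhibited.

What I can write is this: "With 10 mW over VTA GABA cell bodies in restrained mice, the effect of eArch3.0 on accumbens oscillations diminishes over one minute. That of eNpHR3.0 lasts 30 minutes and alters subsequent behavior." That justifies our choice, since unchanged drinking with eArch3.0 might hide a real contribution. I should not promise total silencing.

For the methods, we will deliver Cre-dependent AAV5 encoding eNpHR3.0 to both sides, at 0.5 µL each (AP −3.4 mm and ML ±0.5 mm from bregma, depth 4.5 mm from the brain surface). Fibers of 200 µm and 0.22 NA go in roughly four weeks later. Recovered mice get continuous 532 nm light at 10 mW during restraint, as do fluorophore-only controls. Drinking tests must finish six to eight weeks after injection.

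I must also say that laboratories report mixed outcomes, and budget a few mice for unit recordings. We will identify cells with one-second pulses separated by ten seconds, requiring a decrease larger than 95% of the differences from 30,000 shuffles of lit and unlit bins. We will then follow those cells for the full half hour, converting each bin to a percentage of light-off firing under restraint and testing it against 100% by Bonferroni-corrected one-sample t tests. Comparing early, late and post-light firing will expose recovery or rebound, either of which would send us to shorter exposures or to validating another inhibitor. Any supporting 4 Hz accumbens measurement belongs in restraint too, as inhibition does not reduce it in a familiar environment.

I will justify eNpHR3.0 by the duration of its effect and drop the sentence about ion tolerance.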